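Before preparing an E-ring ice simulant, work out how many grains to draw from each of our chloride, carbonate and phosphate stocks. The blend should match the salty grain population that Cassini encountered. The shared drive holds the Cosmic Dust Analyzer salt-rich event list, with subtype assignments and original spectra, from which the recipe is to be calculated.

1. Base the recipe on impact-triggered spectra alone, identified by their recorded early lines. Spectra triggered by Na⁺ lack that peak, which apparently keeps phosphate grains off the list while clusters still identify the other salts.
2. Divide each subtype's count in this subset by the subset's total, and blend accordingly. Full-list proportions would probably supply only about a third of the phosphate grains needed.
3. Reclassify spectra cropped just beyond Na⁺ as a check, because the evidence is sparse. Record that the recipe assumes equal impact triggering across subtypes.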